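In the nerves of a mouse's tongue sit Schwann cells that make Aldh1l1. This matters because a popular mouse line uses that gene's control sequences to delete genes in astrocytes. It can lower the targeted protein in those nerves too, and astrocytes may get the credit for the consequences.

Fly geneticists meet something similar when they use "salivary-gland-specific" drivers to switch on a death gene. Every larva can die, although larvae can pupariate without the glands. The drivers are probably active in vital tissues as well. Both tools have reputations narrower than their reach.

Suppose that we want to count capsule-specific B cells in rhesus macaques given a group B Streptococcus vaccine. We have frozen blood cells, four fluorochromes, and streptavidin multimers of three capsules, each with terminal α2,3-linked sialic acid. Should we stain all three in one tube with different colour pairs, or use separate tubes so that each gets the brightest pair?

Either way, one tag defines our cells in a species where we haven't surveyed what it tags. Any unrecognised takers will be added to the intended population.

The multimer is our driver, and B cells with sialic acid receptors, called Siglecs, may be our Schwann cells. In humans these capsules bind some B cells across serotypes, apparently by that route, despite dump, decoy and dual-colour gates. If macaques are similar, separate tubes would hide the cross-binding and inflate all three counts.

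Choose the single tube, and count only cells showing their assigned pair and no other probe colour. For human cells we also pre-block with 10 µg/mL anti-Siglec-9. That is only a candidate here, so confirm that the antibody recognises the macaque protein, then stain split samples with and without it. Adopt it if multi-serotype binders fall while single-serotype cells remain, and otherwise test other Siglec blockers.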